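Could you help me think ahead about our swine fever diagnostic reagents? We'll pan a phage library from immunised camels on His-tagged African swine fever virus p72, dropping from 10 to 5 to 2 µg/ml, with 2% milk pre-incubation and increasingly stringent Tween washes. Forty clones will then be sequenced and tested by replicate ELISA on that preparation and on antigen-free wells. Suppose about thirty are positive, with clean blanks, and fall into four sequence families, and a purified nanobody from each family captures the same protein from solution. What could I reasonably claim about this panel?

Let's list what the phage encounter: plastic, milk, Tween, a His tag and the p72 preparation. Milk pre-incubation and Tween remove many sticky clones, and clean, identically blocked blanks argue against plastic or milk binders. Plastic can also unfold a coated protein, but all four representatives capture antigen from solution, so we aren't relying on epitopes created by coating.

Next we have the tag, which is present in every positive assay and absent from the blanks. Could we have selected against that? It is a handful of weakly immunogenic residues on a protein of roughly 650, and we're starting from immunised animals. One tag-binding family is possible, but overturning the panel would take all four, which is unlikely. An unrelated His-tagged protein from the same expression host checks this cheaply. Confirming that the captured band is p72 likewise covers the small chance of a contaminant binder.

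Then we come to p72 itself. On the virus it forms trimers, and proper folding depends on the viral chaperone B602L. Recombinant material may therefore expose surfaces that are buried or shaped differently in virions, where membranes can also limit access. This doesn't undermine binding to the recombinant protein, but it matters when we choose reagents for clinical samples.

So we can reasonably claim four sequence-distinct nanobody families that recognise our recombinant p72 preparation, both coated and in solution, and most likely bind p72 itself. Thirty positives out of forty is consistent with successful enrichment, and these are sound candidates for diagnostic development. Four families need not mean four epitopes, and we haven't yet measured affinity or virus detection. Our next steps are the tag check, competition assays to find sandwich pairs, and testing on inactivated positive samples alongside negative pig samples and other swine viruses.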